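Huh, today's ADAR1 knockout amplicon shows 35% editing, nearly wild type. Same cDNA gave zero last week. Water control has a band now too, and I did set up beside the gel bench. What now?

This is almost certainly carryover of wild-type PCR product from the gel area. The water band and last week's zero both point that way, and a trace of old amplicon can easily outcompete your cDNA. Discard today's results, including the other samples in that run, but there's no reason to doubt the knockout.

1. Move setup to somewhere that never sees PCR products, with a clean coat, fresh gloves, filter tips and pipettes that have never loaded a gel. Wipe surfaces and racks with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.

2. Throw out the water, working primers and master mix you opened today, since replacing them is cheaper than finding the culprit. Make new primer dilutions in the clean area.

3. Repeat at your usual cycle number with two or three water controls, the existing knockout cDNA, fresh cDNA from the same RNA, and a no-RT control. Add a wild-type positive last, with the other tubes closed.

4. If the waters are blank, sequence the products. Zero editing in both knockout cDNAs means you're done. Editing only in the old cDNA means that tube was contaminated today, so bin it. If both show editing, extract fresh RNA and check the sample's identity by genotyping.

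5. If the waters still have a band, check its size. A small fuzzy one is probably primer dimer, while a full-size one suggests contaminated primer stocks or pipettes. The quickest escape is a new pair with at least one primer outside the old amplicon, so the old product can't amplify exponentially.

Sequencing today's water product should show roughly the same 35% editing if you want confirmation, though I wouldn't delay the repeat for it.

If you run this assay often, aliquot your cDNA and consider a dUTP/UNG mix with a compatible polymerase. It prevents future carryover, although it won't remove the ordinary amplicon already around.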